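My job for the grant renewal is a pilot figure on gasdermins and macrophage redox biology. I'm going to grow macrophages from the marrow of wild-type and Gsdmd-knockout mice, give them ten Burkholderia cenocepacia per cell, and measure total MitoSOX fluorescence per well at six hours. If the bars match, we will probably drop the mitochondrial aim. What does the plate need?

The gene I'm deleting also affects how many cells burst. By six hours the wild type will have lysed more, so matching bars cannot justify dropping the aim. In this infection, the genotypes read alike in ordinary medium, yet wild type comes out higher when glycine brings its lysis down to about the knockout level.

I therefore need eight groups, covering both genotypes, with and without bacteria, with and without 5 mM glycine. The glycine goes in an hour ahead of the bacteria and stays in.

Before staining, I'll save supernatants for lactate dehydrogenase and calculate percent release as 100 × (sample − uninfected)/(fully lysed − uninfected). That means reserving wells for complete lysis. I want to see similar release from both genotypes in glycine before I interpret their fluorescence, which I'll scale to untreated cells.

Rupture might conceal wild-type signal, but that is unproven, so my legend will claim only a gasdermin D-dependent difference under glycine, if I find one. I'll lay out the figure with both media side by side and the release values underneath.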